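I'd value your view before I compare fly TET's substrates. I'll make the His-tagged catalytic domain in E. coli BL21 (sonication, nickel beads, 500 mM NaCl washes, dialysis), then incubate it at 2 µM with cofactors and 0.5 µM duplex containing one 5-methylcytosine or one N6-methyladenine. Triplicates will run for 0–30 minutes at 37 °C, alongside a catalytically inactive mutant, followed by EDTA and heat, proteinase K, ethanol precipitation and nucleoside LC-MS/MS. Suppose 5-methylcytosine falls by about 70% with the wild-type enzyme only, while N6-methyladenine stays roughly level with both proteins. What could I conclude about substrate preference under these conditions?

BL21 is Dam-positive, so any host DNA that copurifies with your enzyme will carry N6-methyladenine, which nucleoside LC-MS/MS can't distinguish from your substrate's. Could that hide real demethylation?

Dam methylation amounts to roughly one base in 250. Matching your 0.5 µM substrate would therefore take about 125 µM host nucleotides, or 40 µg/mL DNA. Your enzyme is probably around 0.1–0.2 mg/mL, so it would need to bring at least a fifth of its own mass in DNA, which is implausible after 500 mM salt washes. Even then, a 70% loss from the substrate would show up as a 35% fall. Contamination at 1% by mass would add only about 5% or less to the signal, so host DNA can't explain a flat time course.

You could conclude that this catalytic domain strongly prefers 5-methylcytosine to N6-methyladenine in this duplex under these conditions. The inactive mutant ties the 5-methylcytosine loss to TET catalysis, while N6-methyladenine undergoes little or no conversion despite 30 minutes with a fourfold excess of enzyme.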